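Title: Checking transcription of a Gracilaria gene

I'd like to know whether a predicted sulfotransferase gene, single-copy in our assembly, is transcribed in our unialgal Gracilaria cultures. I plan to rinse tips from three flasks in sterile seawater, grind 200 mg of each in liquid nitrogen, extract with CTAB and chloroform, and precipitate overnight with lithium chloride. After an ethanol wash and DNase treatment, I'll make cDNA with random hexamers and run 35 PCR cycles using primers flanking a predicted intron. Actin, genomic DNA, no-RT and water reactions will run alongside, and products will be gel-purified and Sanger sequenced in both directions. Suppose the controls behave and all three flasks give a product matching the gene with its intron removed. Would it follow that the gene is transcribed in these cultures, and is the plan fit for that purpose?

What we need to establish is whether anything other than a transcript from this gene could produce that sequence. We begin in the flask, where unialgal does not mean free of bacteria, and rinsing will leave some attached. Their RNA will be extracted and copied by the random hexamers too. However, a bacterial sulfotransferase would hardly match our gene and also show precise removal of its predicted spliceosomal intron. A eukaryotic contaminant is conceivable, but it would need to be both misassembled into our genome and present in all three flasks, and nothing here suggests that.

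During extraction, Gracilaria releases agar and other sulfated polysaccharides, which can trap RNA, travel with it into the pellet and inhibit enzymes. Lithium chloride also leaves small RNAs behind and can recover dilute RNA poorly. These losses could weaken or erase a band, which would matter for a negative result or a comparison of abundance. They cannot create a correctly spliced sequence, and successful amplification would show that enough usable RNA survived.

Some genomic DNA might survive the DNase, but it would retain the intron. An intronless retrocopy could imitate cDNA, although the single-copy assembly argues against one, and a copy missing from the assembly should still appear in the genomic DNA reaction. Carryover of an earlier amplicon should show in the water or no-RT reactions. Reverse transcriptase can occasionally skip between repeats and mimic splicing, but even that requires RNA from the locus.

At the gel, 35 cycles can reveal a rare transcript, and cutting out one band may leave unspliced forms unexamined. Neither undermines a question about presence, and sequencing both strands establishes the band's identity.

I would go ahead as planned. With those results, I would be highly confident that the gene is transcribed in these cultures and that at least some of its RNA is spliced. The risk of a false positive is small, while expression level and enzyme activity remain separate questions.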